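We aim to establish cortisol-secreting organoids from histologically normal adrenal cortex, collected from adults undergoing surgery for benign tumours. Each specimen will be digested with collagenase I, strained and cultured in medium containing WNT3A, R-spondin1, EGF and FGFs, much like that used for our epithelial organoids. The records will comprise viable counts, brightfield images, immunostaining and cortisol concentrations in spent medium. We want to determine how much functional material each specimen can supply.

Cells will be left to self-assemble in suspension, with no matrix, and yield will be assessed at passage three. We will not carry over the domes used for epithelial cultures. Domes suit stem cells that found organoids individually, whereas adult adrenal cells must aggregate. In Matrigel they tend to grow attached and most disappear at passaging, which would make good specimens look unproductive.

We will treat 24-well plates with 1.6% Pluronic F-127 in PBS for two hours at room temperature and rinse twice with PBS. About 30,000 cells will go into each well, and aggregates will be retained at feeds every three days.

For each donor, the ratio of recovered to seeded cells will guide splitting, and the product of these ratios will give cumulative expansion. Healthy appearance in older cultures will not count as growth. Material will be considered functional if most cells express NR5A1 and CYP11B1 and ACTH increases cortisol output.

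The case against Matrigel is only qualitative, so any proposed matrix may be tried on surplus cells and judged by recovery after passaging.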